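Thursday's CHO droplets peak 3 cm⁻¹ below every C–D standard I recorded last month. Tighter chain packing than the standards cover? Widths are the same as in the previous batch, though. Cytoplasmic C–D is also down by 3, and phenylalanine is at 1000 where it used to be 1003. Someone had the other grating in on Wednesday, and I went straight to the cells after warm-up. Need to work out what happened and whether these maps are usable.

This is almost certainly a calibration offset from Wednesday's grating swap. Tighter packing wouldn't move phenylalanine, and everything has dropped by the same 3 cm⁻¹ with unchanged widths. The maps should be usable once I correct the axis.

1. Before recalibrating, I'll measure silicon with Thursday's settings. If nothing has been touched since, about 517.7 instead of 520.7 cm⁻¹ confirms it. One of last month's C–D standards will check the offset near 2100 cm⁻¹.

2. I'll fit phenylalanine in the averaged cytoplasm of each map, in acquisition order. A steady offset needs one correction, while drift through the day means correcting each map separately.

3. Keeping the raw files, I'll add the fitted offset to the axis and rerun the baselines and scores. Cytoplasmic C–D should return to its usual position, and the droplets should fall within the standards' range.

4. Then I'll recalibrate and tell anyone else who has measured since Wednesday.

If the offset turns out to vary across the spectrum, I can rebuild the axis from neon lines, so I should record those before recalibrating too. Failing that, widths and area ratios are still usable.

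From now on, I'll take a silicon spectrum after every warm-up and ask that grating changes go in the logbook.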